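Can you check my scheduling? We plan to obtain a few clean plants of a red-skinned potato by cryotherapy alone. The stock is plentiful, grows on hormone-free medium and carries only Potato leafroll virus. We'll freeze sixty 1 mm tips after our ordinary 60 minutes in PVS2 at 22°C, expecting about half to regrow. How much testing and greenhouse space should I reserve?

Your numbers assume that a treatment mild enough for good recovery will still remove the infection. That can fail when infected cells sit so near the growing point that they probably share its protection. Potato virus S is such a case, and requires stretching the exposure until only 3–5% of frozen tips regrow, which would change your bookings entirely.

Leafroll virus, however, is confined to the phloem, which does not extend into the meristem. Freezing after an ordinary exposure can kill the tissue that harbours it while leaving the growing point alive.

Go ahead with 60 minutes and sixty tips. Reserve RT-qPCR for about 30 plants at three months, then bench space for up to that many for another three months, followed by the usual retest.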